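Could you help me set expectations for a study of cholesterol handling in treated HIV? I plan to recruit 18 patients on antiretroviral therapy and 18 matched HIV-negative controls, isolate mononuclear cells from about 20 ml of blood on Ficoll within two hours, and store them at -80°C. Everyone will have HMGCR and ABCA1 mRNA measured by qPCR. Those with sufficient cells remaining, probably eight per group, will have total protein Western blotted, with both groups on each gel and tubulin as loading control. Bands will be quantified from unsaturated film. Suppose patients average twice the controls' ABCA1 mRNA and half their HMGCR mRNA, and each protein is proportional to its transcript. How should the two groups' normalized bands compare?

On unsaturated film, band density roughly tracks the amount of protein. Dividing by tubulin corrects for loading, and sharing gels puts both groups on the same scale. Blotting only those with spare cells could skew the comparison if yield were strongly tied to expression of these genes, and differently so between groups. However, leftover yield mostly reflects cell count, blood volume and Ficoll recovery, making it unlikely to erase twofold differences, and you will already have those participants' mRNA values to compare.

Expect patients' normalized ABCA1 bands to average about twice the controls' and their HMGCR bands about half, with some scatter around those ratios at eight per group.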